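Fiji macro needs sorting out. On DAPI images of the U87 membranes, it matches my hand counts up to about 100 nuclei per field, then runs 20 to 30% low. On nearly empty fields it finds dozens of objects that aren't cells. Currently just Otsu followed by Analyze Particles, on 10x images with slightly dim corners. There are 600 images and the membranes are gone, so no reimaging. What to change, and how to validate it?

You can probably fix both from the existing images. Touching nuclei are merging in crowded fields, while Otsu splits background noise into objects on empty ones. Work on copies, in this order:

- Run Subtract Background with a radius around three nuclear diameters, then Gaussian Blur at sigma 1 pixel. If corner nuclei remain dim, first divide by a normalised, heavily blurred median of many sparse images.
- Replace Otsu with a fixed threshold that rejects empty background but keeps faint nuclei. Use one per staining session if brightness varies, always shared across groups.
- Convert to a mask and run Watershed.
- Set the minimum particle size to about half a typical nuclear area, checking that pores are excluded. Keep circularity loose, around 0.3 to 1, for elongated U87 nuclei.

Tune on about 15 images, then freeze the settings and validate on 30 others, hand-counted blind and spanning all densities, groups and sessions. Plot the count difference against the hand count. Aim for agreement within about 10%, no drift with density or group, and only one or two objects on empty fields. Save outline overlays, since splits and merges can cancel out.

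If dense fields still run low, use StarDist's pretrained fluorescent nuclei model, with an intensity cutoff because its normalisation can amplify empty fields. Rerun all 600 with whichever method passes.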